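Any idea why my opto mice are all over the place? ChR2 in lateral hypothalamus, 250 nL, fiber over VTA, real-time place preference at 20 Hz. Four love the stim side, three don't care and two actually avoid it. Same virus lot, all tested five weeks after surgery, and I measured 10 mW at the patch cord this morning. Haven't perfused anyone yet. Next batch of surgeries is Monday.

Most likely you're driving different mixtures of LH neurons in different mice. The GABAergic projection to VTA supports preference and the glutamatergic one drives avoidance, so with a pan-neuronal promoter, small shifts in injection site can flip the result. CaMKII promoters don't separate them reliably here either. The fix is Cre-dependent ChR2 in Vgat-Cre mice for preference, or Vglut2-Cre for avoidance.

Next comes fiber placement or weak expression, which becomes my first suspect if you're already using a Cre line. A miss could explain the indifferent mice, and a misplaced fiber can recruit axons passing to other targets. Poor implants can also give nulls, since 10 mW at the cord doesn't tell you what enters the brain. Finally, ordinary side bias can look like either preference or avoidance.

Before Monday, retest with the stimulation side swapped. Real effects should follow the light. Then perfuse both avoiders, two indifferent mice and two preferrers, and map expression and fiber tips blind to behavior. Overnight postfixation and a vibratome will get you images the next day. Save the implants and measure their transmission.

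Use those maps to correct Monday's coordinates, drop to 100 to 150 nL if expression spills beyond LH, and implant only fibers transmitting at least 80%. If you can't see histology in time, I'd postpone the surgeries a week.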